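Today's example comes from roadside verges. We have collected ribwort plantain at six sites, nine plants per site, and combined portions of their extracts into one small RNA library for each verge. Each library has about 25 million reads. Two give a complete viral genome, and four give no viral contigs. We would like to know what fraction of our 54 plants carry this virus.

These reads arise when a plant's silencing machinery cuts up viral RNA, so their number depends on the host's response as well as the amount of virus. Nine infected plantains can yield too few to assemble, even at this depth. One ninth of a strong verge's signal is therefore no detection limit for another verge. To get our fraction, we run RT-PCR on all six pools, including the four blanks, and then on each plant in any pool that amplifies. We report positives over plants tested, with a binomial interval.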